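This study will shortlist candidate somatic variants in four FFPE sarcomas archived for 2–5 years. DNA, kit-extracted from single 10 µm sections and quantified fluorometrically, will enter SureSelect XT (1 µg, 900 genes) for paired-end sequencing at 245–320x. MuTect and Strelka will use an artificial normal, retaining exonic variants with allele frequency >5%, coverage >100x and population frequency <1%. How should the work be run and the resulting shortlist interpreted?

The obvious reading is that retained variants are mostly real sequence differences in each tumour specimen. That would fail if fragmentation and chemical damage, which vary with the extraction kit, generated most of the calls. For that to happen, libraries would need so few original molecules that individual damaged templates exceeded 5% of reads. Here the blocks are fairly young, the input is a full microgram of double-stranded DNA, and hybrid capture permits duplicate removal. At 245–320x, a call needs roughly 13–17 supporting reads, whereas scattered deamination usually affects only one or two molecules at a site. Kit choice may shift yield and a few borderline calls, but should leave the core list intact.

We will use one kit throughout, remove duplicates before applying the thresholds, and routinely inspect low-frequency C>T calls. Because an artificial normal cannot remove rare inherited variants, somatic status will require follow-up in patient-matched normal tissue. The obvious reading holds, and the shortlist can be taken forward as candidates that reflect the specimens.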